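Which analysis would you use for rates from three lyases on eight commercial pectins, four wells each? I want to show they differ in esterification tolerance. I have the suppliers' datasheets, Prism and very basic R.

I'd regress log rate on degree of esterification (DE) and test whether the enzymes' slopes differ, treating pectin as a blocking factor. Logs let you compare proportional changes regardless of overall activity.

1. Subtract blanks and average each set of four wells, giving 24 values. The wells are technical replicates, so counting them separately overstates your evidence.
2. Make a data frame, d, with columns enzyme, pectin (as names), DE and rate. Use measured or lot-specific DE where available.
3. In R, fit `m0 <- lm(log(rate) ~ pectin + enzyme, d)` and `m1 <- update(m0, . ~ . + enzyme:DE)`, then run `anova(m0, m1)`. A small p-value supports differing slopes. One NA coefficient is expected.
4. To see which pairs differ, regress their log rate ratio on DE in Prism. Report slopes with confidence intervals, multiplying the three p-values by three.

Plot log rate against DE first. If a profile peaks in the middle, use `enzyme:poly(DE, 2)` instead. If some rates are indistinguishable from blank, show them as below detection and test over the range where all three enzymes are measurable.

Chain length, amidation, added sugar and botanical source can masquerade as esterification effects, so check the datasheets and rerun without each pectin in turn. Shorter chains may favour one lyase more than another, which blocking won't remove. Get size-exclusion profiles and check that the pattern holds among similarly sized pectins.

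State your substrate concentration, since esterification can shift Km and differences may fade near saturation. Repeating on two more days at low and high concentrations, ideally with independent enzyme preps, will strengthen the claim more than extra wells.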